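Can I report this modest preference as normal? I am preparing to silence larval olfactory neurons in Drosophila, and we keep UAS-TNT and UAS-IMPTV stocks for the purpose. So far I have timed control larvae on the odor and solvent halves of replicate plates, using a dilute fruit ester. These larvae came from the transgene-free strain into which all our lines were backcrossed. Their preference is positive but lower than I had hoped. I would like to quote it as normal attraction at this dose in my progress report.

Calling this score an underestimate caused by the control genotype would be a mistake. That concern arises when the controls express IMPTV, which can weaken behavior even though it cannot cleave synaptobrevin. Such larvae may score between non-expressing and silenced animals, so their preference cannot simply be called normal.

Your larvae came from the transgene-free background strain. They make neither form of the toxin, so you have already measured the right kind of animal for your question.

Go ahead as planned. For each plate, calculate (time on odor − time on solvent)/total time. Average over plates and give a confidence interval, using the number of plates as your sample size. Report that as normal attraction for this strain at this concentration under your assay conditions. It needs no upward adjustment, and you need no extra genotype to support the statement.

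If you would like a larger response for the later silencing work, try a range of concentrations in the same strain. The modest value you have now stands for the dose you tested.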